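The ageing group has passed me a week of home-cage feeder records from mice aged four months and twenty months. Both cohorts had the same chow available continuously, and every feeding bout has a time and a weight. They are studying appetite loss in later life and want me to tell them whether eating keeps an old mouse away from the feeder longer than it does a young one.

Most people would begin by dividing each pause by the meal before it. But mice often return with food still inside them, so a nibble on a full stomach would look enormously satisfying. Any fixed waiting time would also inflate the score of whichever cohort takes smaller meals.

I need a running estimate of gut contents. From zero after a long break, I will update it at every bout: new contents = max(0, √(old contents) − k × elapsed gap/2)² + grams. One emptying constant, k, will serve both ages, tuned to predict held-out intervals in the young mice.

Then I will regress complete intermeal intervals on meal-end contents, age and their interaction, with a random intercept per mouse and separate light and dark fits. The slopes give delay per gram, apart from baseline waiting.

Evidence in mice is only exploratory, so I will inspect a moving average, check whether this predicts intervals better than the ratio, and rerun with k 50% lower and higher. Age might alter emptying itself, which these records cannot settle.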